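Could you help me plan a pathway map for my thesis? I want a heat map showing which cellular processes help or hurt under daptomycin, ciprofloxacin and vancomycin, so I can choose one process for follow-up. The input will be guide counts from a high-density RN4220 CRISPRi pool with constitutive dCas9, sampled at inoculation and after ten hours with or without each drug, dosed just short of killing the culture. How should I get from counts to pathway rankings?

The ranking depends most on which genes get a meaningful score. In this system, many strong coding-strand guides against ribosomal genes are depleted with or without drug. A standard pipeline drops those genes or scores them near zero, so translation can look irrelevant. Template-strand guides repress mildly and persist, and for many ribosomal genes they raise relative fitness under several bactericidal antibiotics. Recover that information before testing pathways.

1. Annotate each guide as coding-strand, template-strand or intergenic, and line up its inoculum, untreated and treated counts.

2. For each drug, normalize for depth and calculate log2(treated/untreated). Center the values on the intergenic median. Keep template-strand guides out of the controls, where their phenotypes could bias the null.

3. Take the median of coding-strand guides as the default gene score. This also works for many essential cell wall and division genes.

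4. Where an essential gene's coding-strand guides have fewer than 10 reads in both endpoint arms, mark that score as missing. Take a separate median of its template-strand guides and label it as a partial knockdown.

5. Compare each score with medians from equally sized random sets of intergenic guides. Mark flat template-strand results as inconclusive, since those guides may repress too little.

6. Summarize pathways separately for the two guide classes, using only scorable genes as each background. Give the classes separate heat map panels, and show missing values in gray.

7. Keep one column per drug. The same knockdown can protect against one antibiotic and sensitize to another, so averaging could erase both effects.

8. Plot positive shifts against each guide's loss from inoculum to untreated endpoint. A correlation could mean fewer doublings in the treated pool or real protection linked to slow growth.

If translation ranks highly, build one or two strains carrying the enriched guides and count colonies with and without drug, alongside a non-targeting control. Pursue it as a protective process if the knockdowns survive better.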